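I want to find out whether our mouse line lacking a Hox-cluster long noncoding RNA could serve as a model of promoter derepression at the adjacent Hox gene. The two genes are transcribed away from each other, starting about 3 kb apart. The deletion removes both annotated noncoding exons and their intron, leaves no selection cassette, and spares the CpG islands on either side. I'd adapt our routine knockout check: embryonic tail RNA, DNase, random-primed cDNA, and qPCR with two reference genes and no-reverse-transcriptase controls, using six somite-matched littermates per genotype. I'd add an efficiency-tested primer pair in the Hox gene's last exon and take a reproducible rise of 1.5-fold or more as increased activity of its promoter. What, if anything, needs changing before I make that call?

Hox expression in the tail changes quickly with stage, but somite-matched littermates cover that. DNase and the no-reverse-transcriptase controls deal with genomic DNA, and there is no cassette promoter to drive the neighboring gene. I would therefore trust a reproducible rise as showing more RNA containing that last exon.

The harder question is whether that RNA starts at the same place in both genotypes. Because the genes diverge, any remaining transcription from the noncoding promoter should head away from the Hox gene. But you also spare the CpG island at the far end of the deletion, and CpG islands often initiate transcription in both directions. In the mutant, that island sits closer to the Hox gene, and any termination signals in the deleted sequence are gone. A transcript starting there could now cross the remaining few kilobases and run through, or splice into, the Hox exons.

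I can't say that this happens in your line, but nothing in the design excludes it. Random-primed cDNA and last-exon primers would count such RNA as Hox message, and it would pass all your controls. You could get a reproducible, mutant-specific 1.5-fold rise with the Hox promoter unchanged. Moving the primers to a Hox exon junction wouldn't settle it, since the longer transcript could use the same splice sites.

Keep the qPCR, then, but make two additions before calling a rise derepression. First, run strand-specific RT-qPCR in both genotypes for Hox-sense RNA just upstream of the normal start site, to detect transcription entering from the deleted region. Second, use cap-dependent 5′ RACE from the Hox exons to identify the starts, including any spliced upstream leader that would bypass that amplicon. If the rise comes with normal starts and no added upstream contribution, increased promoter activity is a reasonable reading. Until then, report it only as increased RNA over the Hox last exon.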